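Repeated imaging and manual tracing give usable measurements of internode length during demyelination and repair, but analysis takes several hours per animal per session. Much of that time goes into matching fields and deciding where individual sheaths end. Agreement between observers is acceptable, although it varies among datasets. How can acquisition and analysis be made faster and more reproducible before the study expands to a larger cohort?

I would register every session to baseline, trace each sheath once, and then edit those traces at later time points. That reduces both field matching and repeated endpoint decisions.

1. Make fields easy to recover. Assuming in vivo imaging, use a repeatable head mount, a vessel map and saved coordinates. Match the live view to baseline, keeping voxel size fixed (about 0.3 to 0.5 µm laterally and 1 µm axially).
2. Batch the registration. Use Correct 3D Drift in Fiji for shifts, or BigWarp for rotation and distortion. Align on vessels, since myelin changes.
3. Carry traces forward in SNT, scoring sheaths as stable, changed or lost. Search separately for new ones.
4. Write endpoint rules with example images, such as ending at a node or where signal stays at background for more than about 1.5 µm. Check gaps in single slices with contrast raised, counting dimly connected pieces as one sheath. Flag ambiguous ends rather than forcing a decision.
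5. Sample fixed, randomly chosen subvolumes, starting with 30 to 50 sheaths per animal, because extra animals usually add more power than extra sheaths.

After axon loss, sheaths can become bright pieces joined by dim membrane that confocal can miss, probably overstating myelin loss. Your model may differ, so if you use confocal, image a few degenerating sheaths by two-photon too. If gaps fill in, use two-photon throughout.

Pilot the workflow on one good and one poor dataset, comparing time and length differences against your manual results. Blind observers to treatment and have 10 to 15% independently retraced from scratch, since copied traces can bias toward stability. If disagreement follows image quality, set a minimum quality standard at acquisition. Automate segmentation only if tracing remains the bottleneck.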